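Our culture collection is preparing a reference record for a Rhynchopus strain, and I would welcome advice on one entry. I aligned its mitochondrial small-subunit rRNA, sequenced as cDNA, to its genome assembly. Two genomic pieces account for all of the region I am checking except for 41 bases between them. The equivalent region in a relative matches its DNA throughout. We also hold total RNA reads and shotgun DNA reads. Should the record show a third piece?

The record should show a third piece only once you have located one. Those bases could be the edited ends of the two you already have. In diplonemid mitochondria, clustered deamination turns A into inosine, read as G, and C into U, and an aligner abandons the match where the changes crowd together. Your relative cannot settle this, because a region unedited in one lineage may be heavily edited in another.

Take roughly 60 bases of DNA beyond each interrupted match, oriented like the rRNA. Convert every G to A and every T to C in both DNA and cDNA, and extend inward from both sides without gaps. Then return to the real letters and accept only DNA-to-cDNA changes of A to G or C to T. Distrust extensions of a few bases, since about half of recoded positions agree by accident. A remaining T run may be appended uridines.

A convincing fit means that you deposit two longer modules with an editing annotation. Support it with DNA reads showing the unedited bases and precursor reads running through the stretch into unprocessed flank. Otherwise, repeat the recoded search across all contigs and raw DNA reads, and mark anything still unplaced as unassigned.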